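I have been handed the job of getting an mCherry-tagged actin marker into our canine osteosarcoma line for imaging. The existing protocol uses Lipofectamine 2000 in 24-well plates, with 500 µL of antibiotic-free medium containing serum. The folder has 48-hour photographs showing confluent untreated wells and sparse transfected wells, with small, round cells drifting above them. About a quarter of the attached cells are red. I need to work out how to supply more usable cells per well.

Those drifting cells above a thinned monolayer catch my attention. Lipofection may be triggering apoptosis, which serum and the absence of antibiotics do not directly block. Scoring whatever stays attached leaves that loss out. If I inhibit caspases before the complexes arrive and keep them inhibited, I may get both more survivors and a larger red fraction.

I will proceed as follows.

1. I will dissolve the pan-caspase inhibitor Q-VD-OPh in DMSO at 50 mM.
2. Twenty minutes before transfection, I will bring the complete medium to 100 µM. The stock volume is 100 µM × 500 µL ÷ 50,000 µM, or 1 µL, giving 0.2% DMSO.
3. I will add the complexes straight into that medium. The inhibitor must stay until the 48-hour readout, so any fresh medium gets it too. If imaging runs later, I can wash twice at 48 hours and return to ordinary medium.
4. I will run triplicates against matched DMSO, with untransfected wells alongside. Since 100 µM is not a known optimum, I will include 10 and 30 µM and adopt the lowest dose that works fully.
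5. I will pool floating and attached cells and measure dye exclusion and mCherry. My yield is total cells × viable fraction × red fraction among viable cells.
6. I will blot for cleaved PARP, which should fall if apoptosis has been blocked.

Support for this approach is narrow and comes from human cancer lines, so my own plate must decide whether it suits dog cells. If they die independently of caspases, I expect little gain. I should also tell the imaging team that rescued cells may remain stressed, and that this preparation is unsuitable for studying any process that depends on caspases.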